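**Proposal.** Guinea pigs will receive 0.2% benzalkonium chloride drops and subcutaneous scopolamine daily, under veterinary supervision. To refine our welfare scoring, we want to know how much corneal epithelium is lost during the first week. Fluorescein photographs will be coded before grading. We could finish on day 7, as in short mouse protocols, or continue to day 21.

**Review.** Grader bias is the obvious concern, but coding the photographs deals with it.

Borrowing a short timeline can mislead when a response reverses during continued injury and the investigator wants the later state. On this regimen, corneas are nearly numb around day 10, probably from acute damage, yet hypersensitive by day 21. Pain studies therefore need a day 21 baseline, with induction continued through treatment.

Your question, however, concerns only the first week's surface damage. Sensation may well be fading by then, but fluorescein reveals a defect whether or not the animal feels it, and later changes cannot alter what was lost earlier. Photograph before induction and through the week, calculate the stained area, and finish on day 7.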